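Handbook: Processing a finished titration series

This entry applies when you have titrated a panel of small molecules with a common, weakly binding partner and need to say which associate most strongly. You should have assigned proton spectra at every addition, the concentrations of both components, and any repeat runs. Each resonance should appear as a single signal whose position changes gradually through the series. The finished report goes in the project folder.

1. Tabulate all resolved, nonexchanging protons and record any regions without one. Relying on a favorite peak is unsafe because its neighbor may give the opposite ranking.

2. Make a diagnostic fit for each proton. Use δ = δ₀ + Δδmax·L/(Kd + L) for titrant in excess at concentration L. If Kd nears the observed compound's concentration P, allow for depletion by replacing the fraction with [S − √(S² − 4PL)]/(2P), where S = P + L + Kd.

3. Inspect every curve for saturation. Straight lines cannot be ranked because they establish only Δδmax/Kd. Check pH, metal binding and reference drift, which can produce false plateaus and outliers.

4. Expose instability with several hundred refits, each using new starting values and lacking one random point. Their scatter is too narrow for confidence intervals, which must come from replicates or bootstrapping.

5. Decide whether to pool, giving this step the most care. Plot log Kd against the greatest observed shift change. Where protons agree, or only small or nearly linear shifts stray, rank by a single Kd fitted across the molecule and show the per-proton spread. This favors dependable curves, whereas averaging gives poor ones an equal say.

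6. List apparent constants separately where large, saturating shifts conflict. The warning signs are patterned residuals in the pooled fit or intervals for log Kd differences that exclude zero. Real differences imply multiple occupancy or an artifact, since competing 1:1 geometries should yield one Kd.

7. Rank about 10,000 draws from the bootstrap distributions and tabulate the placings to show how firm each position is.

8. Remove each proton in turn and rank again. Claim tighter binding only for orders that persist. Label the others probe-dependent and name the responsible proton.

9. Verify consequential rankings with a different technique. Pooling has support for proteins and cyclodextrin–drug complexes, but remains unvalidated for amino acid–nucleotide pairs.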